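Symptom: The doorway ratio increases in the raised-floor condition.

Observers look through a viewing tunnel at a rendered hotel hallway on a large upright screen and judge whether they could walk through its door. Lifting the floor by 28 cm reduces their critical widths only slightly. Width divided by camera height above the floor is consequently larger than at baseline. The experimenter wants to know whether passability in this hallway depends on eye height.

Suspect the denominator. Viewers need not place eye level at the vanishing point, and lifting the floor can draw it upward. With viewing conditions unchanged, have everyone mark their apparent eye level with a movable line six to ten times per hallway. Take the average mark's screen height above the current door sill, multiply by simulated door distance, and divide by screen distance. Divide that person's critical width by the result. Publish this ratio beside the geometric one, checking whether the increase persists, since evidence for this explanation remains limited.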